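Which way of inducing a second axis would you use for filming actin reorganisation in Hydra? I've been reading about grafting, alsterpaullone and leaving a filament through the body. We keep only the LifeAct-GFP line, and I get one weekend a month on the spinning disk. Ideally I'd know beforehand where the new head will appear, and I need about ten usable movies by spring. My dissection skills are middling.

I'd graft a small piece of hypostome into the mid-body. You choose the site, and it induces an axis reliably within your own line.

1. Practise on about 20 animals, tucking the fragment into a small slit, and note when outgrowth begins, usually within two days.
2. Make 15 to 20 grafts per session, split between Thursday and Friday to cover different stages.
3. Mount the best six to eight in roughly 0.5 to 1% low-melting agarose, graft towards the coverslip. Rehearse this too, since movement ruins movies.
4. Take low-power stacks every 10 to 15 minutes, aiming for three or four usable movies per weekend.

A filament across the body is easier, but may give no extra heads in your line's AEP background, even with head and foot removed. Pilot it beside a responsive strain such as Basel before giving it microscope time. Keep alsterpaullone (5 µM for 24 hours) as a fallback, since it mostly gives scattered tentacles at unpredictable sites.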